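An electrophysiologist expects a neuron that follows a rhythm to earn a high locking score. But under alternating current stimulation of the cerebellum, downstream cells often fire at two opposite points in each cycle. The score averages these as arrows pointing opposite ways, and comes out near zero.

Similarly, an antibody may bind a protein carrying either one phosphate or two. When a drug converts the double form to the single, one falls as the other rises, and the blot can suggest resistance. Both readouts combine opposing parts before anyone sees them.

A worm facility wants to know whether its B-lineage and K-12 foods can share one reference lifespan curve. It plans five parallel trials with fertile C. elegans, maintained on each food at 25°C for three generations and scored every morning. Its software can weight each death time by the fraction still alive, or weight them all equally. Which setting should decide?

| Case | Combined readout | Parts |
|---|---|---|
| Neuron | Locking score | Opposite firing peaks |
| Protein | Band intensity | Double and single forms |
| Worms | Equal-weight (logrank) statistic | Early and late deaths |

At 25°C, expect any excess mortality on B-lineage food mainly before day 10, with survivors lasting as long or slightly longer. Logrank can overlook a 15% difference in mean lifespan, leading the facility to merge unlike baselines.

The match is imperfect, because late deaths may merely dilute the signal, and their ages are already recorded. No new measurement is needed, only different weights.

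- Prespecify the first setting, a generalized Wilcoxon test, stratified by trial.
- Report logrank alongside it.
- Plot log daily mortality, looking for early separation that recurs across trials.
- Share a reference only if the curves agree and the confidence interval for the Kaplan-Meier mean difference excludes any gap that matters. A large logrank p-value cannot establish that.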